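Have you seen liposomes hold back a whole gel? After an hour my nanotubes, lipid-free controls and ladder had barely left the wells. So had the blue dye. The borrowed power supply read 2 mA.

This looks electrical, since liposomes couldn't hold back the dye and ladder in separate lanes. A mini agarose gel normally draws tens of milliamps.

Most likely the borrowed supply is in constant-current mode or has a low current limit. Set constant voltage at about 70 V, raise the limit to 200 mA or more and check the actual voltage. Both electrodes should bubble, and the dye should move within ten minutes.

If it reaches 70 V but still draws 2 mA, switch off and check the lid contacts, leads and electrode wires. Make sure the casting tape is off, the gel is submerged, and gel and tank both contain buffer at the right strength. Failing that, swap supplies.

You can resume this gel for a rough look, but reload for quantification because the samples will have diffused.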